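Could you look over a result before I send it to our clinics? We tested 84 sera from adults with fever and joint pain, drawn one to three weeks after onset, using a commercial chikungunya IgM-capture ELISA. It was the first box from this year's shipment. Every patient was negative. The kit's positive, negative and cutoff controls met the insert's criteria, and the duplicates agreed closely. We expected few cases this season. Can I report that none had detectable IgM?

Hold the report and retest with an independently confirmed chikungunya IgM-positive serum on each plate. Accept the negatives only if that serum reads positive.

A patient's signal requires capture antibody, specific IgM, antigen, biotinylated detection antibody and streptavidin-enzyme. Some kits use biotinylated IgM for their positive and cutoff controls. It binds the plate and streptavidin directly, so it passes even when the antigen or detection antibody has failed. Close duplicates and a quiet season cannot distinguish that failure from true negatives.

1. Obtain a confirmed positive serum and a negative serum for this and every later run. Choose a weak but consistent positive, because a strong one can hide partial loss of sensitivity.

2. Ask the manufacturer what the controls contain, since nobody knows how widespread this design is. If the answer is unclear, run them with and without antigen and detection antibody. Signal that persists shows that they bypass those reagents.

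3. Before using more patient serum, screen the lot with 8 to 10 known sera spanning negative, weak and strong results, ideally beside a working lot. Twofold dilution endpoints can expose smaller differences. Estimating sensitivity takes a larger panel.

4. If the lot passes, retest your patients. If it fails, or you cannot get known sera, use another validated assay or a reference laboratory.

5. To locate a fault, swap reagents with a working lot one at a time and see which restores the known positive. Do this only for troubleshooting. Notify the manufacturer, retest affected samples, and revalidate whenever components change.

6. Chart your positive serum's optical density and ratio to the cutoff by run and lot. Set limits at the mean plus or minus three standard deviations of repeated good runs. Reject any run in which it is not positive, whatever the kit controls show.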